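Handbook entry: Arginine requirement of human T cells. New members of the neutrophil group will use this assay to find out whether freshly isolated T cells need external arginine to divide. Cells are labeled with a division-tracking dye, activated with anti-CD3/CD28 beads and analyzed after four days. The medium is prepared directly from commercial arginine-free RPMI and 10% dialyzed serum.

1. Split the medium and add 150 µM arginine to half, so that only one ingredient differs.
2. Wash the cells in arginine-free medium to limit carryover, then activate equal numbers in each half.
3. Run just this comparison. Conditioning times and arginase inhibitor pairs matter for neutrophil supernatant, where arginine depletion can conceal a boost. This medium has never met neutrophils, so it carries no such boost.
4. Confirm that the supplemented cells divide, which shows that activation worked, and record lost division in the other half as arginine starvation.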